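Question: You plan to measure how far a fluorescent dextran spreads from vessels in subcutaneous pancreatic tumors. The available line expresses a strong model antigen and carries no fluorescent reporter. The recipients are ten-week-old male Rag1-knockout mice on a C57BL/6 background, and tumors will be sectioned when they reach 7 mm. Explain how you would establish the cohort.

Model answer: Overlap between the dextran and a cellular label would be the first concern, but this line has no fluorescent reporter. The other notable feature is a graft bearing something its host could treat as foreign, which often provokes an attack before growth is secure. In immunocompetent mice, early CD8 cells can slow or reject such tumors. A single 200 µg intraperitoneal injection of anti-CD8 at implantation can carry them through, with T cells returning by about three weeks.

That rejection requires mature T cells. Without Rag1, mice cannot assemble their antigen receptor genes and make none, so there is no CD8 response to suspend.

I would therefore inject the line's ordinary subcutaneous dose, with no depleting antibody and no extra cells to offset its antigenicity, follow growth with calipers, and give the dextran as each tumor reaches 7 mm.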